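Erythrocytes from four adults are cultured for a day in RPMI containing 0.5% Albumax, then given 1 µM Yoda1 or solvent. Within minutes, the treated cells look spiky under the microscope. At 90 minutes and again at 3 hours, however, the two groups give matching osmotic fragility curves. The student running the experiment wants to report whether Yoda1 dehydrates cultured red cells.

**1. How do such results come about?**

Calcium entry and shape change are fast, but water leaves only as potassium loss overtakes sodium gain. RPMI's 0.42 mM calcium probably activates the Gardos potassium channel only weakly. Dehydration becomes measurable at around 6 hours, so matching curves at 3 hours are expected and cannot support a negative conclusion.

**2. What should the repeat include?**

It needs 6- and 24-hour samples alongside the early ones, all paired with solvent controls from the same donor. It also needs a positive control of 1 µM Yoda1 in saline with 2 mM calcium, which should respond within 30 minutes. The student should fit each curve for C50, the tonicity producing half-maximal lysis, and subtract the solvent value from the treated value.

**3. What would establish delayed dehydration?**

The difference should turn negative early in saline but only late in culture, accompanied by less pellet water per unit dry mass. The six-hour estimate has limited support and allows for smaller earlier losses, so intermediate samples should follow.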